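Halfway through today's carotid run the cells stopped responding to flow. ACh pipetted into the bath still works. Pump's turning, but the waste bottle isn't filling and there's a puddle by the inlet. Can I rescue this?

Probably, yes. The ACh response shows the endothelium is alive, and the puddle suggests your buffer is escaping before it reaches the chamber.

Stop the pump, mop up before anything gets into the microscope, and keep the artery covered with fresh buffer. Reseat or replace the inlet connector and any split tubing. Check for a kink, blockage or closed tap too, since back pressure may have pushed the joint apart.

Prime the line into a beaker before reconnecting, because bubbles strip endothelium. Restart gently, then collect the outflow for a minute at your usual rate to confirm delivery.

Rest the tissue for ten minutes and repeat a flow step that worked earlier. If the response matches, carry on, excluding the runs since the last good one.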